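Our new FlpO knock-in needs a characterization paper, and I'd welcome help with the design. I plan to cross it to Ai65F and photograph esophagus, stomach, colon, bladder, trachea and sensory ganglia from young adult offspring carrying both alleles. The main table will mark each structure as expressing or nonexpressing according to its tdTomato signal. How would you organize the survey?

Color alone could mislead you both ways. Without Flp, Ai65F labels many vessels in all five organs, going by consistent pictures rather than counts. With heterozygous TRPA1-FlpO, it also misses most agonist-responsive dorsal root ganglion neurons despite covering intact vagal ganglia well. Other drivers may or may not do likewise.

Photograph reporter-only littermates alongside, matching copy number and exposure, and add wild types for autofluorescence. In every tissue, assay transcripts in labeled and unlabeled cells.

Enter "expressing" or "nonexpressing" only where transcripts agree, and list unconfirmed shared vessel signal as probable background.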